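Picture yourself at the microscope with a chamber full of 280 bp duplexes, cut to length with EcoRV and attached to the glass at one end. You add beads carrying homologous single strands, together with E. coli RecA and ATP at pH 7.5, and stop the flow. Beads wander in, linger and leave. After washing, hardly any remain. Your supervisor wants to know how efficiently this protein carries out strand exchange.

Report that it is inactive, and you may be blaming good protein for a poor substrate. Short blunt targets scarcely react under these conditions, and even pH 6.5 gets you only about one stable tether per twenty encounters. Instead, shorten the outgoing strand so that both ends of the anchored strand expose 35–40 nucleotides complementary to the invader. Purify that hybrid and repeat. Invasion probably becomes easier, and you can expect a tenth to a fifth of encounters to hold. The evidence is narrow, so check it yourself alongside a RecA-free chamber, which should stay nearly empty.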